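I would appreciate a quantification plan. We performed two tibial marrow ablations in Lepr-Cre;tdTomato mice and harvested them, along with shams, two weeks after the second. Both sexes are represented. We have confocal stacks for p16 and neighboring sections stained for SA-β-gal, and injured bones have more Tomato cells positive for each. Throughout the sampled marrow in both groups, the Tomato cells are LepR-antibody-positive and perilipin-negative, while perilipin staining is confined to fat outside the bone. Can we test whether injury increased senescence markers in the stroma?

Yes, and the usual count of marker-positive reporter cells will do it. That count misleads when injury fills the marrow with adipocytes, which inherit Tomato and can carry most of the marker signal. Your sampled marrow has no perilipin-positive cells, the fat outside the bone shows that the stain worked, and the Tomato cells currently express LepR. You can treat them as stroma.

1. Define the same anatomical region in every tibia, and code the images so that the scorer does not know the group.
2. Set the p16 threshold using an appropriate negative control, and keep it fixed. Confirm that the SA-β-gal sections were developed at the same pH and for the same time.
3. In several fields per mouse, count all Tomato cells (N) and those positive for each marker (P), and record the marrow area. Use the stacks to confirm that each p16-positive nucleus belongs to the Tomato cell, since blood-forming cells pack closely around stroma.
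4. Sum the fields within each mouse and calculate P/N for each marker. Report N per area as well, because a larger stromal population could supply more positive cells at an unchanged rate.
5. Compare injured and sham rates with the mouse as the experimental unit. Plot every animal, show the sexes separately, and give the difference with a confidence interval.
6. Check whether the two markers move together, as neither is specific to senescence by itself.

If both rates rise, write that repeated injury increased senescence-associated markers in LepR-positive stromal cells in the sampled region. Your existing material is enough for that statement. Should you later want to claim that these cells regenerate poorly, measure colony formation and osteogenesis directly.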